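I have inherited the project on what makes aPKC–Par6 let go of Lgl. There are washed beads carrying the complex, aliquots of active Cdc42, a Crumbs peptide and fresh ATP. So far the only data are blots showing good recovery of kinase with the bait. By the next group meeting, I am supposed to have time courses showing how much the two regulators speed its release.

What will be in the kinase pocket? Probably ADP in cells, but apparently little after washing. ATP alone would then clear most complexes within minutes, skipping the slow ADP exit these regulators seem to promote.

So I will first add 10 µM ADP with 10 mM MgCl2, then follow bound kinase for 15 minutes at 16 °C with 100 µM ATP, with and without regulators. Since the empty pocket is only inferred, I will check that ADP really suppresses ATP-only release before comparing initial rates.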